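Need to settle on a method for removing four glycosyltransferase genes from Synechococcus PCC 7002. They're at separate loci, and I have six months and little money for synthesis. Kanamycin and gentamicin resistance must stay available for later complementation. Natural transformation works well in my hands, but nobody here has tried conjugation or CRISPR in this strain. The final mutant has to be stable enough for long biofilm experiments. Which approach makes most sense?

I'd replace the genes one at a time by natural transformation, using four markers other than kanamycin and gentamicin. It needs only primers and borrowed cassettes, and fully segregated deletions stay stable without antibiotics. At three to four weeks per round, you should finish in about four months.

Use spectinomycin (about 50 µg/mL), erythromycin (20 µg/mL), chloramphenicol (10 µg/mL) and zeocin. Run kill curves on your A+ plates first, especially for zeocin, which salt and light weaken. Join each cassette to 750 to 1,000 bp flanks by overlap PCR or Gibson assembly, removing most of the coding sequence while sparing neighbouring promoters and overlapping genes. Give about 1 µg of linear DNA to 1 mL of growing cells and incubate overnight in the light before selecting.

Make all four single mutants in parallel first. This reveals any gene that won't segregate and gives you useful controls. Then stack the deletions, leaving the sickest until last. Check transformability as you go, since glycosyltransferase mutations can affect the pili needed for DNA uptake. If one does, delete that gene last and introduce its complementing copy beforehand in a separate line.

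Expect two to four restreaks per round. Confirm segregation with both flanking and gene-internal primers, then repeat after several passages without antibiotic, because remaining wild-type copies could take over during a long biofilm run. Freeze every intermediate and keep two independent lineages, as secondary mutations readily alter adhesion.

If you can't get four markers working, or a gene sits in an operon where a cassette could disturb its neighbours, make that deletion markerless using acsA counterselection with acrylic acid. It is established in 7002, but needs an acsA deletion background and two transformations per locus, so decide at the outset. Doing all four that way would be tight in six months. I'd only take on CRISPR and conjugation if you expect to make many more mutants.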